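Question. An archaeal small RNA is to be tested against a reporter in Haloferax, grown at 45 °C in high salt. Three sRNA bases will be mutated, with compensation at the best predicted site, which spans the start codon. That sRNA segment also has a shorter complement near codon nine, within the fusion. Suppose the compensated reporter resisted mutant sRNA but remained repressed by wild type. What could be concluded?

Model answer. The test treats a change to a potentially shared element as though it were selective. Functions that depend on the same structure tend to be damaged together. Thus alanines intended to block a protein's phosphorylation can also weaken partner binding nearby, probably by removing flanking contacts.

Here the second casualty could be a duplex near codon nine. Left uncompensated, it would still suit wild-type sRNA and mismatch the mutant, so a real start-codon site might be wrongly dismissed.

The result would be inconclusive. In bacteria, one sRNA segment can pair at two sites and require compensation at both. In an archaeon this is only a suspicion, which needs testing. Search the transcript for all matches to the mutated segment, then compensate them individually and together, preserving the start codon and, where possible, the encoded protein. Measure repression by both sRNAs against each reporter's own empty-vector value. If both sites contribute, the combined reporter should switch its preference to mutant sRNA.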